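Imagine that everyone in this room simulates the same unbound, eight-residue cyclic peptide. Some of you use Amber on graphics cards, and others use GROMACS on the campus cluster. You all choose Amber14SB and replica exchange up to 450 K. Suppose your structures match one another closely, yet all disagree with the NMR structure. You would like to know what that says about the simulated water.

So far it says little, because changing software and hardware left the barriers untouched. Neighboring ψ angles in a ring may have to flip together, and your hottest replicas may never manage it. So let one group raise the ceiling, another use simulated tempering, and a third borrow Amber96's ψ terms. Watch for crossings in both directions. If heating alone dislodges your favorite structure at 300 K, you were probably all trapped. For your prediction, merge the different protocols equally and take the biggest cluster, since errors tend to scatter while the native shape keeps returning.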